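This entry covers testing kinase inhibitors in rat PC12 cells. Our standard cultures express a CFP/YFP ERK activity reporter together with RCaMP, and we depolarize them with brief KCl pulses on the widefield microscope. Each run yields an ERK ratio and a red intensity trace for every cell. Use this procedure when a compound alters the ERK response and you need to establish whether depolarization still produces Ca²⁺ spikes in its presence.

Decide whether spikes occur with a high-affinity indicator. In KCl-pulsed MIN6 cells, H89 can leave RCaMP flat although spikes continue. That evidence is narrow and uncalibrated, so use these steps to check your PC12 cultures.

1. Prepare the standard cultures plus sister dishes expressing YC-Nano50 and RCaMP. Omit the ERK reporter from the sisters, since two CFP/YFP sensors would mix their signals. The extra indicator matters because occupancy at Ca²⁺ concentration C is roughly Cⁿ/(Kdⁿ + Cⁿ). Taking n as 2, a rise from 50 to 150 nM spans about 2% of early RCaMP's range (Kd near 1 μM) but 40% of YC-Nano50's (Kd about 50 nM).

2. Give both sets identical KCl pulses with and without inhibitor. Imposed pulses provide known timing, whereas kinase inhibitors can disrupt spontaneous activity. Include buffer-only exchanges to reveal handling artifacts.

3. Add inhibitor before the first pulse and replace it at each washout, so exposure stays constant.

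4. Normalize RCaMP intensity and YC-Nano50's background-subtracted yellow/cyan ratio to baseline. Require both to follow every drug-free pulse. Ionomycin is no substitute, because detecting a huge rise does not demonstrate sensitivity to small ones.

5. Score both conditions from YC-Nano50. Accept rises that coincide with pulses, reverse afterward, and exceed the buffer artifact, which guards against counting drift.

6. If YC-Nano50 alone responds, record that spikes persist in parallel cells and escape RCaMP. If neither responds, verify that YC-Nano50 is unsaturated at rest before recording no detectable spikes. Any remaining Ca²⁺-dependent response should make you question the detection limit.

7. Retain RCaMP to distinguish larger rises. YC-Nano50 saturates and buffers Ca²⁺, so matching peaks do not prove matching amplitudes.

This procedure does not exclude off-target drug action or direct interference with RCaMP. You can drop the sister dishes if RCaMP clearly resolves spikes in every condition.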